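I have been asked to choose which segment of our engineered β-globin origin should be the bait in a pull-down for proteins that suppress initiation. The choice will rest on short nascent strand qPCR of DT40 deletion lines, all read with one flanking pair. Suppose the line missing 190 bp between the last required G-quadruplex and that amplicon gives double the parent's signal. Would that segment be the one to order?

I could end up hunting a repressor that isn't there. This deletion brings my amplicon 190 bp nearer the motif, and in DT40 a shift of that size makes a shortened β-globin origin read about twice as strong.

I need a pair about 190 bp further into that line's flank, so that mutant and parent are measured equally far from the motif. I'll calibrate each pair on its line's genomic DNA and remeasure, expecting most of the gain to vanish. The bait order waits until I have compared the lines at equal spacing.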